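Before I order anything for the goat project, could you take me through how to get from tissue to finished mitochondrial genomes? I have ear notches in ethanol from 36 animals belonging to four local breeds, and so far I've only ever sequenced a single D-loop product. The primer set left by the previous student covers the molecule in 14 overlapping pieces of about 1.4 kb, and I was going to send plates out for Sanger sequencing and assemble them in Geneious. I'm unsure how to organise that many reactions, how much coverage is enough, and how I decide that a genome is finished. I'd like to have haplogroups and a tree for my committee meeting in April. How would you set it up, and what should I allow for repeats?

Your plan will work, but pilot all 14 pairs on two animals before ordering in bulk. Sanger reads give about 700 to 850 good bases, so yours will barely meet, and you will probably need two internal sequencing primers per fragment.

That makes 504 PCRs and 1,008 reads, or 2,016 with internal primers. Allow 20% for repeats and eight to ten weeks. At that scale, get a quote for two long PCRs per animal with Illumina or nanopore sequencing, which is usually cheaper.

For Sanger, blot off the ethanol, column-extract and use 10 to 20 ng per PCR. Keep one sample layout, with two fragments per plate and blanks. Check on gels, clean with ExoSAP, and name reads by animal, fragment and primer.

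In Geneious, trim primers and poor ends (error limit 0.01), then map to the goat reference, NC_005044. Call a genome finished when the circle closes, every base has two good reads, ideally on opposite strands, and all 13 proteins translate properly under the vertebrate mitochondrial code. Recheck private variants in the traces, and suspect nuclear copies or swaps if overlaps disagree or one fragment fits a different lineage. In that case, re-amplify from the original extract both the odd fragment and at least one other that distinguishes the lineages. The odd one is usually the intruder, but if it reproduces and the other changes, resequence that animal's whole genome.

Align with published A, B, C, D, F and G genomes in MAFFT, then run IQ-TREE with 1,000 ultrafast bootstraps and a markhor outgroup. Sequence the D-loops first, since they alone give you haplogroups and a preliminary tree for April.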